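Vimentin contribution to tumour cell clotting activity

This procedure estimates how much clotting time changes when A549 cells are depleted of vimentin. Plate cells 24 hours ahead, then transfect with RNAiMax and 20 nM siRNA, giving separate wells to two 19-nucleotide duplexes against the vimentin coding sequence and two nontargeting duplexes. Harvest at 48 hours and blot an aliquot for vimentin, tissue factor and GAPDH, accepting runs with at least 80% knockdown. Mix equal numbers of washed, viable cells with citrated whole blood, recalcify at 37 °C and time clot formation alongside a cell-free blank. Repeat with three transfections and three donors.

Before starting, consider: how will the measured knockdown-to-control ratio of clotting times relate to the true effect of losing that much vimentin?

The first thing I would check is whether the cells have had time to respond. Reaching 80% knockdown in 48 hours requires an effective vimentin half-life of about 20 hours or less, counting dilution by growth. Vimentin is fairly stable, so some runs may miss that threshold, but your blot excludes them. Tissue factor message and protein turn over in roughly hours to half a day, so any response should follow with a modest lag. That could trim the effect a little, but is unlikely to hide it.

The clotting assay could also run out of range. As rough figures, recalcified blood alone clots in 10 to 20 minutes, while tissue factor-bearing cells can bring that down to 2 to 5 minutes. Halving tissue factor might then add 15 to 30%, well short of the blank. Serious compression would need either so few cells that background clotting dominates or so many that the time bottoms out. Your blank reveals the first, and a quick cell dilution would reveal the second.

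Finally, the siRNAs might disturb keratins or other cytoskeletal proteins. Direct silencing needs a close sequence match, which family resemblance seldom provides over 19 nucleotides. Seed effects do occur at 20 nM, but they are usually under twofold and differ between sequences, so both duplexes would have to shift clotting similarly by coincidence. Any cytoskeletal adjustment caused by vimentin loss itself belongs to the effect you want to measure.

Provided the two duplexes agree and the controls clot well ahead of the blank, I expect the ratio to be a fair estimate of the true effect of that depletion at 48 hours, with no large bias either way. It will probably be modestly above one if tissue factor falls. Go ahead as written, and report it as a ratio of clotting times, since the fold change in procoagulant activity will usually be larger.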